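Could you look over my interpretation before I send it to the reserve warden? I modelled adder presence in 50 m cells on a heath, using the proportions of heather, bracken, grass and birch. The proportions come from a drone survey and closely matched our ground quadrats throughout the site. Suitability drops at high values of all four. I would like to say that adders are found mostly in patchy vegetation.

The usual approach is to read the curves as responses to cover, which can mislead when the layers merge several classified maps. Disagreement then lowers the leading class score and imitates patchiness.

Your proportions, however, were measured by drone and confirmed in quadrats, so a cell without a dominant class really is mixed. You need no check for map disagreement.

Go ahead and plot the curves with confidence intervals, confirm that search effort and ease of spotting snakes don't explain them, and tell the warden that adders are associated with mixed vegetation at the 50 m scale.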